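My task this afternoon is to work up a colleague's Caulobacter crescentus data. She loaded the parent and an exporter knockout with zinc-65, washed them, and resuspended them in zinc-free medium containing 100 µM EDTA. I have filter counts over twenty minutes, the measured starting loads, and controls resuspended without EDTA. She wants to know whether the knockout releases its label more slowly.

First I check what the chase contained. Unlabeled zinc near a strain's half-inhibitory concentration can overload cells and slow label loss, which would matter for a knockout. But she used EDTA in zinc-free medium, so no added metal could flood the cells or dilute their tracer. I need no zinc tolerance series to interpret these curves. I will fit C(t) = C0 × exp(−kt), check C0 against the measured loads, and compare k and the fraction retained alongside her controls. A reproducibly smaller k means the knockout releases label more slowly.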